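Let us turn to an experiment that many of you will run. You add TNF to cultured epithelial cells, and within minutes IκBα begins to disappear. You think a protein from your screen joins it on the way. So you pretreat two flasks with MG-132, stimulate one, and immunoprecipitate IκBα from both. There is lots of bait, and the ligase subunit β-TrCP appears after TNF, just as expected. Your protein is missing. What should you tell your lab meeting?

Tell them that you saw no binding in cells whose proteasomes were inhibited, and that you have another experiment to do. You see, partners need not respond to that drug alike. With HMG CoA reductase, it can give you more bait and more Insig-1, yet less of the genuine partner UBIAD1. The evidence is slim, and we do not know how common this is. Still, your β-TrCP band cannot speak for another protein. Nor does treating both flasks save you, since the drug may flatten the difference you came to measure.

So use the clock to keep your bait. Leave out MG-132, sample every couple of minutes after TNF, and blot the precipitates for IκBα and its partners. Choose a time before the bait is gone, and grow extra cells if you need them. Now repeat with and without TNF, both with and without inhibitor. If you have only two flasks, skip the inhibitor. Subtract background from each partner band and divide by precipitated IκBα. Then you can judge your candidate.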